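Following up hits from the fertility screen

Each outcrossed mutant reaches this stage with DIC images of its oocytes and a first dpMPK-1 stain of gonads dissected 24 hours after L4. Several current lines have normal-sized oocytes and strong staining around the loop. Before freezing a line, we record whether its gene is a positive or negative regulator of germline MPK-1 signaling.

1. Cross the line into weak mpk-1 and activated let-60 before recording anything. Enhancement of large mpk-1 oocytes with suppression of small let-60 oocytes marks a positive regulator of that output, and the reverse marks an inhibitor. Brightness cannot substitute, because rskn-1 mutants have extra loop signal but give the positive-regulator pattern.

2. Score every genotype at 20 and 25 °C, since even null phenotypes can depend on temperature.

3. Restain mutant and wild type in one tube after prelabeling with different marker antibodies. Use one slide and wild-type exposure so that intensities are comparable.

4. Record early pachytene, midpachytene, loop and proximal oocytes individually. Small Ras oocytes are attributed to early pachytene activation, so loop signal alone does not predict enhancement.

5. Check HTP-1 phosphorylation for an independent measure of output. Pachytene nuclei persisting beyond the loop also fit reduced signaling.

6. Put small-oocyte lines through the same tests, because ooc-5 mutants have small oocytes with normal dpMPK-1.

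7. Verify the relevant region and output in any lip-1 control. Laboratories disagree on whether its germline signaling rises or falls.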